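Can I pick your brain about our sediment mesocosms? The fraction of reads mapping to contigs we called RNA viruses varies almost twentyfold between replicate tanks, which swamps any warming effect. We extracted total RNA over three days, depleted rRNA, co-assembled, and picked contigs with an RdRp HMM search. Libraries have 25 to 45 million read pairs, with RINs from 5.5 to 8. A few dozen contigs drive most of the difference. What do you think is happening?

My best bet is real, tank-specific blooms of a few viruses or their hosts, which would explain why so few contigs dominate. Uneven rRNA depletion comes next, then nonviral contigs passing your HMM search, extraction effects or contamination, then misassembly.

Remove residual rRNA with SortMeRNA, recalculate against non-rRNA reads, and make a heatmap of those contigs labelled by tank, extraction day and RIN.

- Blooms should give different contigs peaking in different tanks, with coverage along their length. Look for matching peaks in eukaryotic or bacterial host markers.
- If the spread collapses after filtering, it was depletion, and the new denominator largely fixes it.
- If the drivers matched Pfam's PF05919 or PF00680, they could be bacterial group II introns or other retroelements, since those profiles' source alignments have included reverse transcriptases. Whichever profiles you used, run BLASTp and PalmScan on the drivers, drop any that look like reverse transcriptases and recalculate.
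- If the contigs rise together with day or RIN, suspect processing. Check blanks, remove contaminants, and include batch in the model, provided it isn't confounded with warming.
- If reads pile onto one short stretch, suspect an rRNA or host chimera. BLAST that stretch, trim it and remap, and confirm the RdRp motifs while you're there.

If it's still unclear, extract two or three subsamples each from high and low tanks in one randomised batch, with an RNA spike-in, and run RT-qPCR on a few drivers. That separates tank differences from sediment patchiness and handling.

For warming, analyse per-virus counts with DESeq2 or centred log ratios, keeping tank as the replicate. Report results with and without the dominant contigs.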